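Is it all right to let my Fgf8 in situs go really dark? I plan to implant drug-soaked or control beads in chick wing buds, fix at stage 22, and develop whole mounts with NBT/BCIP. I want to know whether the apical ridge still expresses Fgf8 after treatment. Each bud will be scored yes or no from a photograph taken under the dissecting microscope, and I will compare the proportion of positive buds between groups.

Yes, dark NBT/BCIP suits this job.

The time to worry about a heavily stained ridge is when buds are scanned by optical projection tomography and warped onto a shared reference. In those maps, dark Fgf8 signal extends into the mesenchyme and appears to overlap genes such as Shh that occupy a different tissue. Someone asking that kind of boundary question needs fluorescent tyramide detection, followed by sections to settle coexpression.

You are scoring presence in photographs. Nothing gets registered to another embryo, and your answer does not depend on exactly where the purple ends. A positive ridge is positive whether its stripe looks narrow or slightly broad, so changing the detection chemistry would solve no problem that you have.

Process treated and control embryos together, and give them the same development time, stopping when the control ridges are strong and the background is still clean. Photograph every bud with the ridge in view under the same lighting. Then score them and compare the proportions as you planned.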